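A physiologist would naturally assume that identical dishes make fat samples comparable. Yet rat visceral fat from fed donors can respond to angiotensin II in culture when fat from fasted donors does not, probably because fasting lowers a protein that passes on the signal.

Microbiologists meet this pattern when checking probiotics. An E. coli strain that serum kills after rich feeding can thrive in serum after growth on minimal medium, for unexplained reasons. In both fields, preparation shapes the verdict.

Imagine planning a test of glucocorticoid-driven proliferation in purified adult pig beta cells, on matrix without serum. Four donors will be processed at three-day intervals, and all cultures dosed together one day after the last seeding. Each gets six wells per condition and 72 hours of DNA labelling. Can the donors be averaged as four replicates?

These supposed replicates have different histories, which a simultaneous test will not erase. Waiting ten, seven, four or one day is their version of different feeding. Older cultures might drag down the average and masquerade as unresponsive donors.

The grounds for suspicion come from rats. Their cultured beta cells can stay alive yet lose this response by day 6, by an unknown mechanism, whereas continuous treatment begun by day 3 works for two weeks. Check pig cells by splitting preparations between early and delayed starts, with equal exposure and labelling and age-matched controls. For the main experiment, dose each donor on its own day 1, renew every three days, and extend treatment to a common culture age before averaging.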